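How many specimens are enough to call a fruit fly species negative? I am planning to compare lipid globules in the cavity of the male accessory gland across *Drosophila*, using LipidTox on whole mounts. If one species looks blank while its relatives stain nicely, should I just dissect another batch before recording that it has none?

Blank mounts can come from missing globules or from globules your preparation fails to reveal. The latter happens in *D. willistoni*, where LipidTox shows them poorly in intact glands but stains them after puncture. No number of whole mounts excludes that.

Use your next batch to stain punctured and intact glands beside a known positive, such as *D. melanogaster*. Make sure under transmitted light that the contents haven't escaped. If they stay blank, try LysoTracker Deep Red on other opened glands. Record "unknown" until both dyes are negative on retained contents and your control stains.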